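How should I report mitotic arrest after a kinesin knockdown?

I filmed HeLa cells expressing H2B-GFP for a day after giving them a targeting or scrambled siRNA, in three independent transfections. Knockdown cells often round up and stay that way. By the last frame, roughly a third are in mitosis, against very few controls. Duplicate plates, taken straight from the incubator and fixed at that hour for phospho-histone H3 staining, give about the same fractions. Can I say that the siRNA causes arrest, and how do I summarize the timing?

Yes, you can. The time to hold back is when an arrest has been seen only in movies. A knockdown can leave cells more vulnerable to excitation light or chamber conditions, so they stall while controls under the same settings carry on. You would then have to score both treatments without filming before blaming the siRNA alone.

Your duplicate plates have already done that job. Those cells were never filmed, yet they accumulated in mitosis to a similar extent, so no further imaging controls are needed.

For timing, measure each cell from nuclear envelope breakdown to anaphase onset. Keep cells still in mitosis at the end as censored observations, since dropping them would understate the delay. Record death and exit without division as separate fates, and plot the cumulative fraction reaching anaphase. Calculate the difference between treatments within each transfection, and use the transfections as your replicates. Show the fixed-cell counts beside the curves. As with any siRNA, a rescue or a second independent siRNA will help tie the effect to your kinesin.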